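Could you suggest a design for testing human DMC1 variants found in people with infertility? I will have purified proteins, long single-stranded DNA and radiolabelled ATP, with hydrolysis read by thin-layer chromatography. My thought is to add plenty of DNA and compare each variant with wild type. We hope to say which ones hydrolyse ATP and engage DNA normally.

Choose the DNA concentration by experiment. In DMC1's relative, human RAD51, too much long ssDNA suppresses the wild-type ATPase, letting a variant with only about half the turnover pass as normal. Whether DMC1 shares this behaviour is something your first run should establish.

Hold each protein at 2 μM and ATP at 1 mM. Supply 0, 1.5, 3, 6 and 30 nucleotides per protomer, balancing the DNA storage buffer at a low level throughout. Continue upward if activity is still increasing or your intended amount is higher.

Plot each variant alongside wild type. A flat wild-type plateau with a constant difference clears that range for that variant. A downturn in wild type or a closing difference means you should compare where wild type is most active.

Test DNA engagement by gel shift even when the optima coincide, and compare the protein concentrations required for complex formation.

Start from 3 nucleotides per protomer, and let this titration fix the final ratio before you classify any patient variant.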